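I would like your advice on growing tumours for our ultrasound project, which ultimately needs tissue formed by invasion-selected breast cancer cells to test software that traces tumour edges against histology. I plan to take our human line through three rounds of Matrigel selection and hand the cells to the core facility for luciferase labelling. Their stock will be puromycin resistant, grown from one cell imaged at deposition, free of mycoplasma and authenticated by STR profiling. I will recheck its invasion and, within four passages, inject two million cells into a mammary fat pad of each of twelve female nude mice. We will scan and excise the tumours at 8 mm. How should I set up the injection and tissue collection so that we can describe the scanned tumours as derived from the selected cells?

Let's check where the link between the selected cells and the scanned mass could break. The biggest change happens at the core, since we hand over a population and get back the descendants of one cell. That cell could be a poor invader, and puromycin resistance, mycoplasma testing and STR profiling would all still pass. But we are rechecking invasion after cloning, and injecting within four passages leaves little room for drift. The clone may not represent the whole selected population, but it does descend from it, and descent is our claim.

Could unselected cells take over? STR profiling cannot separate selected cells from their parent line, so that distinction rests on the handover records. Still, we are giving the core only selected cells, and the imaged single founder makes a hidden mixture very unlikely.

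Could we scan something other than our graft? A spontaneous mouse tumour at the injection site is improbable over this period, and an abscess or enlarged lymph node would be apparent in the histology we are already collecting. Mouse stroma and vessels will be present, as in any xenograft, without changing the origin of the cancer cells. Even silencing of luciferase would leave their ancestry intact.

Finally, Matrigel differs from a fat pad, so cells could pass our assay and still form smooth, pushing borders. That, and having only one clone, would matter if we claimed that selection causes infiltrative growth. Here we compare each scan with the same tumour's histology, which works whichever border forms.

So we can go ahead with the standard orthotopic procedure. Under our approved animal protocol, we inject the two million cells in about 50 microlitres into the fourth mammary fat pad, scan at 8 mm, and promptly excise each tumour with a rim of surrounding tissue. We ink its orientation, fix it in neutral buffered formalin and cut H&E sections in the scan plane. We can be highly confident in describing the resulting tumours as xenografts of a luciferase-labelled clone derived from cells selected through three rounds of Matrigel invasion.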